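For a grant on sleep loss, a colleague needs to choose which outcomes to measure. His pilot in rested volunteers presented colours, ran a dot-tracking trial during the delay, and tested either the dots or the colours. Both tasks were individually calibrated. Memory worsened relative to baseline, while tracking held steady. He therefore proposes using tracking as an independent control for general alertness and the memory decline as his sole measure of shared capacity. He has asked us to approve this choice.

Repeat the pilot with both tasks on one timeline before assigning either a role. Cue the targets while the colours are displayed, hold the colours in memory throughout the motion, and bring up both probes simultaneously. Announce the single, randomly drawn question only after that.

The existing pilot cannot establish that tracking is independent. Because it occupied part of the memory delay, volunteers could favour it and transfer the loss to the colours, despite calibration and a single response. If sleep loss changes that preference, the proposed memory measure could shift without any change in capacity, and the supposed control could shift too.

In the repeat, keep baselines near 75% using identical displays, and obtain around 250 responses per task and load per person. Compute logit(single accuracy) minus logit(dual accuracy) for both tasks, where logit(p) = ln[p/(1−p)]. If both suffer, the grant should include both costs and a separate alertness measure. Evidence on the size of tracking costs is thin, so he should base his sample size on the new individual estimates and their uncertainty.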